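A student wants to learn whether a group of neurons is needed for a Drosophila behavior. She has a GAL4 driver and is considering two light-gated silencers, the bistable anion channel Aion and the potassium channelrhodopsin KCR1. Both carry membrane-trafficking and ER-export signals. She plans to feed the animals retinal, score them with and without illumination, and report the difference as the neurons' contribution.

**1. Should she express both proteins from the strongest available vector?**

No, the starting level depends on the protein. With these signals, Aion should start at 5xUAS, which can silence adequately, whereas 20xUAS can disrupt behavior before activation. KCR1 should start with its validated 20xUAS lines, since these can leave unlit behavior intact and 5xUAS is untested. The Aion advice rests on one neuron type and sets no universal threshold.

**2. Why is a significant effect of light insufficient?**

Animals that are already impaired can get worse under light. The difference then understates what the neurons normally contribute. She must first compare retinal-fed, driver-plus-opsin animals that have received no activating light with driver-only and effector-only controls, whichever channel she chooses.

**3. What should she do if that comparison reveals a deficit?**

She should exclude stray light and, for Aion, close the channel with 595 nm light before retesting. A persistent deficit calls for lower expression. Her goal is the lowest tested level that provides a normal baseline, adequate inhibition and recovery afterward.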